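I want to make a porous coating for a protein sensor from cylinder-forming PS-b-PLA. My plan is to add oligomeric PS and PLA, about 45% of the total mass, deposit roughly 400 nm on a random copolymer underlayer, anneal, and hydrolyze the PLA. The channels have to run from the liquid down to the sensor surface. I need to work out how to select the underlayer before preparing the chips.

My first instinct is to copy the underlayer that stands neat PS-b-PLA upright. However, that reasoning can fail in PS-b-PMMA heavily diluted with very short homopolymer. In electrosprayed films about 300 nm thick, the cylinders lie horizontally on a brush that the neat rules call suitable for vertical ones. My chemistry is different, so I'll treat this as a risk to test in my own material.

The neat composition is still a sensible first candidate. I'll put it on spare substrates with the same surface as the chips, then apply the full blend using the intended coating method, thickness and anneal. GISAXS will give me orientation over a broad area, and SEM of a cleaved edge will show whether the channels reach the bottom. Dots on the top surface won't be enough, since they could sit above a layer running sideways.

If the orientation is horizontal or mixed, I'll repeat this with underlayers richer and poorer in styrene. The real chips will get whichever underlayer gives vertical channels through the full 400 nm of my blend.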